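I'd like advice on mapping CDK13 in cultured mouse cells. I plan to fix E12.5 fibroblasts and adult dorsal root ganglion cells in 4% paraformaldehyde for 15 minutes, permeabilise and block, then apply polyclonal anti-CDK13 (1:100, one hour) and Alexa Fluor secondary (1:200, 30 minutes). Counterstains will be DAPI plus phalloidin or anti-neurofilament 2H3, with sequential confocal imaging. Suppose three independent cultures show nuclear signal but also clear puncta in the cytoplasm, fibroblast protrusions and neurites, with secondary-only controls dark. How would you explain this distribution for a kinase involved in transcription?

Let's put the possible sources side by side. CDK13 works with cyclin K on nuclear RNA polymerase II, so nuclear staining fits. Could the puncta be newly made protein? Translating roughly 1,500 residues takes about five minutes, against a probable lifetime of hours. Assuming prompt import, we'd expect only a few percent in transit, spread thinly through the cytoplasm.

Now take the antibody. Assuming a stock of 0.1 to 1 mg/ml, we are applying roughly 7 to 70 nM. High-affinity sites approach saturation, while weaker ones also begin to fill. A protein a hundred times more abundant than CDK13 needs only about 1% occupancy to rival its signal. That is quite plausible with a polyclonal, and recognised fragments could contribute too. Dark secondary-only controls test neither possibility, and independent cultures would reproduce both.

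We therefore have CDK13-like immunoreactivity, with the nuclear part probably genuine and cross-reactivity a leading explanation for the puncta. A real cytoplasmic pool is possible, but these images cannot establish it. Before proposing a role in protrusions or neurites, we should stain knockout or verified knockdown cells of both types. Puncta that persist while nuclear signal disappears are off-target. If they disappear too, we confirm intact protein with a second epitope and a fractionation blot.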